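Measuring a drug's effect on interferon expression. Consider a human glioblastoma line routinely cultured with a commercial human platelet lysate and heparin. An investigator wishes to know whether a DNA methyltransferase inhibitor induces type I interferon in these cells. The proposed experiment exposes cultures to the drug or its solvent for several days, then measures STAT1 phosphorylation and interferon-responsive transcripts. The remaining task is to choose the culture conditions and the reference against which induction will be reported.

Run both drug and solvent wells in 10% fetal bovine serum (FBS) without lysate or heparin, preferably from stock never grown in lysate. In the glioblastoma line DBTRG-05MG, as little as 2.5% UltraGRO lysate with heparin increases STAT1, STAT2 and IRF3 phosphorylation within two days. Matched solvent wells are then already active, and a treated-to-solvent ratio gives no sign of it. For other lines or lysates, an easy switch is a sensible precaution.

Test lysate-grown stock before relying on it or paying to replace it. Culture it unstimulated in its usual medium, in FBS, and in FBS plus 2 U/mL heparin, with interferon-treated wells as positive controls. Measure phospho-STAT1 and IFN-β and MxA mRNA in triplicate at 24 and 48 hours, relative to FBS cultures with no lysate history.

Where both media give equally low baselines and similar responses, either will serve. Where the baseline is elevated, try two or three passages in FBS and retest. If it has fallen to the reference level, proceed in FBS, and if it has not, use never-exposed stock.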